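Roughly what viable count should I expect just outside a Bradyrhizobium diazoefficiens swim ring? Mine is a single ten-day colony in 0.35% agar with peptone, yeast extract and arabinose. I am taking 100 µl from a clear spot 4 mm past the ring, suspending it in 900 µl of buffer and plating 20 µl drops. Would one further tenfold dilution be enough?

Probably not. Expect around 10⁷ CFU/ml, even though the spot looks empty. Extrapolating a steep exponential decline from an assumed visibility threshold suggests about 10⁵, which can be 100-fold too low and leave your drops uncountable. Gaps between neighbouring colonies can reach about 10⁸.

Plate total dilutions of 10⁻² through 10⁻⁶, including your initial suspension as the first tenfold step. The 10⁻⁴ drops should give roughly 20 colonies each. This estimate is inferred from one strain on four-colony plates, so keep the full range until you have checked your own.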